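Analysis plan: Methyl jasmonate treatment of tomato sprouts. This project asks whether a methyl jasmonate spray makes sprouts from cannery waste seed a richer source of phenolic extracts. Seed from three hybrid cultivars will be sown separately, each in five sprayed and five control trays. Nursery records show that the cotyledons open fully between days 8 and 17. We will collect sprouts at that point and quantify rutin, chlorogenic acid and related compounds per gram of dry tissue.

Early and late sprouts should be extracted separately, with cohort entered as an experimental factor. Sprouts reaching one stage a week apart may differ more than sprayed and control sprouts do, and may react differently to spraying. A single sample per tray would hide both effects.

A preliminary germination of about 200 seeds per lot will fix two harvest windows. We will pick daily into these windows, then count, weigh and freeze-dry each tray's cohorts individually, sampling the same organs throughout.

Each compound and chemical class will be modeled on spray, cohort, cultivar and their interactions, with a random tray effect. The primary results will be spray effects within cohorts, accompanied by cohort shares.

Whole-tray concentration will be calculated as C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. Substituting the control's w will show how much change comes from an altered mixture.

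The supporting evidence is slight and comes from melon, so the cohort terms will test its relevance to tomato. They cannot distinguish germination speed, exposure time and genotype.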